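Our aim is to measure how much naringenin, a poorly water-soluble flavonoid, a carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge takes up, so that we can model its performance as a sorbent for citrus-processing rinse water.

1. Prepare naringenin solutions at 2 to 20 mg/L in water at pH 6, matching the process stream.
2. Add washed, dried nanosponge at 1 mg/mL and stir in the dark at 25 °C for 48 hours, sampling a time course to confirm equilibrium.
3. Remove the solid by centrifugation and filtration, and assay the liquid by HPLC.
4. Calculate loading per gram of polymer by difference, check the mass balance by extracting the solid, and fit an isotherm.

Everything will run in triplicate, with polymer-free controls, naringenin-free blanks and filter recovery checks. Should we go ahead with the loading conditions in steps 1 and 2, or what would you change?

The purpose here is to predict uptake from rinse water, so the loading conditions need to resemble that water. Poor solubility might tempt me to add ethanol or use excess solid naringenin, as one would when making a drug formulation. But ethanol would weaken binding in the cyclodextrin cavities, and undissolved material could be counted as uptake. Dilute aqueous solutions are the right basis for this measurement.

I do wonder whether 20 mg/L will stay dissolved, since it may be approaching the solubility limit. Precipitation would look like sorption in a calculation by difference. However, the polymer-free controls would show that loss, along with sticking to the vessel, and the filter recovery checks cover the separation. Degradation seems unlikely in the dark at 25 °C and pH 6, where naringenin is mostly neutral, and extracting the solid would expose any missing mass.

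Next I consider the polymer. Carbonate links can hydrolyse, and soluble cyclodextrin fragments could hold naringenin in the liquid. I expect that to be slow under such mild conditions, and washing should remove most soluble material left from synthesis. The blanks will show anything that interferes with the HPLC peak. Any naringenin that does remain in solution would also escape a real treatment step, so counting it as unremoved suits the aim. Slow diffusion into the network is covered by the time course.

That leaves the dose. At 1 mg/mL, loading cannot exceed 20 mg per gram, or about 0.07 mmol per gram, which is probably well below the number of cavities. The isotherm may therefore not reach a plateau. That would matter if the goal were maximum capacity, but a process model needs the relationship between loading and dissolved concentration over the working range, and even a straight line provides it. For the moderate binding I would expect from a cyclodextrin polymer, this dose should remove a measurable fraction while leaving enough to assay.

I am fairly confident that the conditions fit the question and that the existing controls would catch the plausible failures. I would go ahead with steps 1 and 2 as written.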